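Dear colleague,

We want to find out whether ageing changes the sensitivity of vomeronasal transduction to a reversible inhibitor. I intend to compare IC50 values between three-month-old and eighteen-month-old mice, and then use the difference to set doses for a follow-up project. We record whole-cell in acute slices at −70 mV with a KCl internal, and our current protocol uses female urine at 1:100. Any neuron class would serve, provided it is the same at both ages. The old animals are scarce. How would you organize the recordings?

Dear colleague,

Your age comparison depends on measuring partial block accurately in each cell, so I would replace the urine before using any old mice. It evokes only a few picoamperes under your conditions. A 20% block would be under 1 pA, and noise could hide or mimic a shift in IC50. With 10 nM 17β-estradiol 3,17-disulfate (E1050), you can plan on about 500 pA in responders, which puts that block near 100 pA.

1. **Make the stimulus daily.** Dilute E1050 from DMSO to 10 nM in extracellular solution, and equalize vehicle across solutions. You do not need the micromolar concentrations used for imaging.
2. **Reserve time for finding cells.** Search among apical V1R neurons, perhaps with calcium imaging. One responder in ten would be a good yield, and it could be below one in a hundred.
3. **Run a pilot.** At −70 mV, try focal 5 s pulses, expecting a peak at 5–6 s and a decay time constant of 2–2.5 s. The amplitude estimate comes from a small amount of work in genetically altered mice, sometimes with CsCl inside. Verify it with your KCl internal in young animals, then in an old one.
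4. **Characterize repeatability at both ages.** Use vehicle pulses to measure the recovery interval, rundown and coefficient of variation (CV).
5. **Set the number of repeats.** With n pulses per condition, aim for CV × √(2/n) below 0.07. If the CV is 0.12, use six.
6. **Measure inhibition.** At each concentration, compute 1 − I(drug)/I(control) against the same neuron's baseline, because raw peaks vary by hundreds of picoamperes. Make sure the response returns on washout.
7. **Fit and compare the curves.** Treat the mouse as the independent unit when comparing ages.

Call the fitted values apparent IC50s, since the drug might act at the receptor, TRPC2 or downstream channels. Your follow-up doses will rest on steroid-responsive apical neurons and may not suit basal V2R cells.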